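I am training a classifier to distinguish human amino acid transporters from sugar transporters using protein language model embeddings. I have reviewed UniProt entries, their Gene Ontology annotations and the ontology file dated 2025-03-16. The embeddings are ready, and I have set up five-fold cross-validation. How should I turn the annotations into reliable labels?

The usual first move is to take each substrate's term, follow is_a links downward and keep curated annotations. However, evidence codes vouch only for a protein's assignment to a term. In your release, glutamate-gated ion channels (GO:0004970) descend from amino acid transporters (GO:0015171), so correctly annotated receptors that conduct inorganic ions would receive the wrong label. Humans have 18 ionotropic glutamate receptor genes, enough to matter in a class this small.

I would proceed as follows.

1. Export both roots and their descendants, with definitions and directly annotated proteins.
2. Read every term that supplies proteins, asking whether it means that the substrate crosses the membrane. Spend most of your effort here.
3. Trace each mismatch toward the root to find the bad link. Exclude the misplaced term and everything below it, including the GO:0004970 branch.
4. Assign labels from direct annotations to the surviving terms, retaining proteins with separate, valid transport annotations.
5. Tabulate families to confirm that the receptors have gone and familiar carriers remain.

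Keep the correction even if accuracy falls, since a model can learn wrong labels very well.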